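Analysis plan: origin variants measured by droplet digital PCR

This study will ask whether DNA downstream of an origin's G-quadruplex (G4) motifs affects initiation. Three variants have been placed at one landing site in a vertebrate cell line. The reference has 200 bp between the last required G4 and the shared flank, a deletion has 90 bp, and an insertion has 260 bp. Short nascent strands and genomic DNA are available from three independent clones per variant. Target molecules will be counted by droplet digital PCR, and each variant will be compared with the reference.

The primary comparison will use amplicons at equal distances from the motifs. Digital counting does not remove the dependence on position, because the number of nascent strands covering a target varies across the origin's peak. A shift of less than 200 bp can change signal about twofold, so one shared assay could flatter the deletion and penalize the insertion.

1. We will set zero at the 3′ end of the last required G4 and count downstream along the G-rich strand to each amplicon's midpoint.
2. We will use a common distance, D, of 330 bp, provided it allows insert-specific assays in all variants. This is a workable choice and is not known to be optimal.
3. For an intervening length L, the midpoint will lie D − L bp into the flank. This gives 130 bp for the reference, 240 bp for the deletion and 70 bp for the insertion. Distances must agree within about 20 bp.
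4. For every assay, we will divide the nascent strand concentration by the concentration measured in that line's genomic DNA, which accounts for assay performance and copy number. We will divide this ratio by the equivalent ratio for a strong endogenous origin in the same preparation. A site about 5 kb away will provide background.
5. We will run every assay on every clone containing its target and plot enrichment against distance, adding assays where needed to obtain several matched positions.
6. Overlapping profiles will be read as suggesting equal strength. A consistent difference across clones at several matched distances will support a real change.
7. If a profile shifts or broadens, we will not rank that variant from one amplicon, because initiation may no longer be anchored to the motifs. Replication timing will serve only as a supporting check, since it can change while nascent strand signal is largely preserved.

Evidence for the size of the position effect is sparse. We will apply no correction factor and will judge it from our own profiles.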